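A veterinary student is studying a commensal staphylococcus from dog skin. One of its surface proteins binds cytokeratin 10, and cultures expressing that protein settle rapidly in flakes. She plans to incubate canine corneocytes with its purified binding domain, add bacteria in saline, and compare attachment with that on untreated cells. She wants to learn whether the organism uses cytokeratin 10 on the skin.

The flaky cultures are the telling detail, because they hint that the adhesin binds itself.

**1. Why could her planned comparison mislead her?**

Domain attached to keratin might link to the same adhesin on bacteria. New attachment would offset blocked attachment, making an important ligand look dispensable. Saline without zinc does not necessarily prevent this.

**2. What should she change?**

Her principal competitor should be another cytokeratin 10 binder, such as ClfB N2N3, once she confirms that it binds the canine protein. She should split samples from at least three dogs among that competitor, her own domain, a nonbinding relative and buffer, starting proteins at 6 µM. Scoring ten or more cells per condition blind, she should record both the aggregated fraction and each dog's 100 × treated mean / buffer mean.

**3. What could she then conclude?**

Inhibition by ClfB but not the nonbinder would support overlapping ligands, though ClfB has several. An unchanged total with new aggregates would not eliminate keratin. Bridging itself is only a proposed explanation, which she can test by seeing whether her immobilised domain captures adhesin-positive but not adhesin-negative cells.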